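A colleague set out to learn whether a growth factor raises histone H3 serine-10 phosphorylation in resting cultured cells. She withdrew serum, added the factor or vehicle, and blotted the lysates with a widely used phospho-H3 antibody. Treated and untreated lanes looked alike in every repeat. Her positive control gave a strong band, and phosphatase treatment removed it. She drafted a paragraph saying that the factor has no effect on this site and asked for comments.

The conclusion is premature. Her controls show that the antibody detects a phosphorylated epitope, but they cannot show that it detects every tail phosphorylated at serine 10. Dimethylation of lysine 9 blocks many such antibodies. In serum-starved human fibroblasts, the measurable increase after EGF is in the doubly modified form, H3K9me2S10ph, so her blot could have missed the entire effect.

The essential revision is to use an antibody against that combined epitope as the primary readout, keeping her original antibody and total H3 on parallel membranes. Looking for a drop in H3K9me2 is no substitute, because that pool is too large to shift visibly.

She should first dot nitrocellulose with 0.5 and 1 µg of each H3 tail peptide: unmodified, K9me2, S10ph and K9me2S10ph, plus phosphorylated K9me3 and acetylated variants if obtainable. The new reagent should bind its target alone. The same panel will reveal whether her original antibody is blocked.

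Next she should starve the cells for about 24 hours and compare cell cycle profiles, as extra mitotic cells would mimic induction. For EGF in fibroblasts, 750 pM for 30 minutes is the starting point. Other systems need a time course, and pilot scatter should set the replicate count.

After blocking with BSA and finding a linear range for each antibody, she should divide every band by its loading control, using actin for whole lysates or total H3 for acid extracts. Dividing by the average normalized vehicle value gives fold changes, which must be presented separately for each antibody.

An increase through the expected pathway should disappear with SB747651A pretreatment (5 µM, two hours) or MSK2 knockdown, yet survive MSK1 knockdown. Mass spectrometry can settle ambiguous blots.

Experience elsewhere is mixed, so she must establish which form responds in her cells. Even two flat blots would leave changes at individual promoters possible.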